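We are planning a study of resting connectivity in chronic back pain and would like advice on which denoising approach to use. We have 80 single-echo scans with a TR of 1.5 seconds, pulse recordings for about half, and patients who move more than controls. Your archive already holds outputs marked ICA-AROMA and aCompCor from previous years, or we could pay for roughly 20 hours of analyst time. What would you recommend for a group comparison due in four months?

I would use aCompCor with motion regression and censoring as the primary analysis, and ICA-AROMA as a sensitivity check. Spend the analyst hours on applying this uniformly to the existing preprocessed data, because archived outputs from different years may share a label but differ in software version and settings.

1. Allow about four hours to check provenance. Confirm that all 80 scans had the same preprocessing and that the confound files survive. If versions differ, especially between groups, rerun everything through one fMRIPrep release, which mostly costs computer time.

2. Allow about eight hours for denoising, using XCP-D or nilearn. Start from data that have not been denoised, and regress five white matter and five CSF components plus the six motion parameters and their derivatives. High-pass filter at about 0.008 Hz within the same model, since separate steps can reintroduce noise.

3. Censor volumes with framewise displacement above about 0.3 mm, and require at least five minutes of retained data. Count the losses in each group before looking at connectivity. If you lose too many patients, relax to 0.5 mm, since those excluded may be the ones in most pain.

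4. Allow about five hours for quality checks. Correlations between mean displacement and connection strength should centre near zero and depend little on distance between regions. Include mean displacement, age and sex in the group model.

5. Use the remaining hours to repeat the comparison with non-aggressive AROMA plus white matter and CSF regression, with global signal regression added, and in a motion-matched subset. Global signal regression removes widespread motion and breathing artefact well, but can alter group differences, so report both versions.

Leave the pulse recordings out of the main pipeline, since correcting half the sample makes the data inconsistent. They are more useful for checking whether heart rate differs between groups.

If censoring leaves too few patients even at 0.5 mm, make AROMA primary, as it retains every volume. Settle that choice in the first month, before testing group effects.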